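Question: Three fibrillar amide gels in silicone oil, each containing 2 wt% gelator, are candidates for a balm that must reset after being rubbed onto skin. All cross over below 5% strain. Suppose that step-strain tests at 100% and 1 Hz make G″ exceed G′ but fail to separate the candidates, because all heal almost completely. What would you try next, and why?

Model answer: The candidates are being ranked by a challenge gentler than their intended use. Such a challenge can produce a tie because it never calls on the ability in which they might differ. Here, moderate yielding probably leaves most fibres available to reconnect, while rubbing breaks them more thoroughly. Calling all three good healers could put forward a balm that stays oily and thin.

Flow does not demonstrate destruction of the network, and a gel that heals after 100% may scarcely heal after several hundred percent. I would load fresh samples and climb to 700% in steps of 100%, allowing 3 minutes of strain and 30 of recovery per step, always dividing by the original G′. Since damage accumulates, I would also compare fresh samples at 100% and 700% under identical timings, and favour the best performer at 700%.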